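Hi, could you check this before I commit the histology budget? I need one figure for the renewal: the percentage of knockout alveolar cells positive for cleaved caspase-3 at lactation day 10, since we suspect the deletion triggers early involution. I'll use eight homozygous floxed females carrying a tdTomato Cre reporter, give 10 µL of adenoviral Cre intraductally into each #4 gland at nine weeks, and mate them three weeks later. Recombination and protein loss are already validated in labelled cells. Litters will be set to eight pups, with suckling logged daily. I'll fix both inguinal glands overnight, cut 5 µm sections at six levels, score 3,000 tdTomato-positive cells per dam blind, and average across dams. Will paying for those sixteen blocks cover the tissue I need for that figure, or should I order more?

Eight dams with two glands each give us sixteen blocks, so the question is whether the cells we want will be in them.

The virus enters the ducts and reaches only part of the epithelium. It is gone or diluted by lactation, but recombination is inherited, so labelled progenitors can pass both the deletion and tdTomato to the alveoli built in pregnancy. The three-week wait also gives injection-related inflammation time to settle. Labelled cells could be outcompeted, and your validation doesn't tell us how many will remain. However, twelve sections per dam need to yield only 250 labelled cells each. Against a typical count of tens of thousands of epithelial cells in a lactating section, that is roughly one percent. If we fell short, we could cut further levels from the same blocks.

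During lactation, a gland that isn't drained involutes regardless of genotype. Standardised litters and daily suckling records address that, and unlabelled alveoli in the same section would expose gland-wide stasis from a damaged teat. We have no reason to buy extra tissue for it.

A dying knockout cell can then stay in the epithelium, be engulfed, or be shed into the lumen and leave in the milk. Those already cleared are beyond the reach of any number of blocks, so our figure describes the cells present on day 10, which is what you asked for. Shed cells still in the lumen do matter, because they are often caspase-positive in early involution and are easily dismissed as debris.

At the microscope, 3,000 cells per dam is ample for the count, and variation between dams will probably dominate the uncertainty. More blocks from the same animals would barely reduce that.

I'm fairly confident that sixteen blocks will cover it, so order those. Before scoring, specify that nucleated tdTomato-positive cells in the lumen are included and tallied separately, so that shedding doesn't silently lower the percentage.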